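To find which of two related enzymes controls a cell response, pharmacologists titrate a selective inhibitor. With sphingosine kinase 1, only high, unselective doses may work, which points to its relative. But the culture serum possibly replaces the blocked enzyme's lipid product. My general note is that surroundings can provide what I think I've excluded.

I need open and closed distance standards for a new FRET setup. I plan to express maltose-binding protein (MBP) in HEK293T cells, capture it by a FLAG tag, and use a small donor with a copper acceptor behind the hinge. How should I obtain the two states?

One standard requires an absence that I haven't verified, and an unnoticed source would make both conditions alike. Here the cytoplasm could act as the serum does, leaving my "open" protein closed and its distance perhaps 4 Å too long.

Changing the final buffer won't do, because this supply seems to ride on the protein. Wild-type MBP can stay closed through extensive washing and ion exchange, probably on a host ligand, although its maltose affinity is only micromolar. I'll make W340A to loosen the pocket, then titrate from zero to 10 mM maltose, since 1 mM gives just 78% occupancy. I'll accept the standards when efficiency falls by about the predicted amount and plateaus.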